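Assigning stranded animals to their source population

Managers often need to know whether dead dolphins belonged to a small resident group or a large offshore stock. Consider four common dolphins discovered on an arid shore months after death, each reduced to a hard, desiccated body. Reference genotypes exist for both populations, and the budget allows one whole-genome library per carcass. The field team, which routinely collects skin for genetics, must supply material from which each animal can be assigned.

Assignment depends on a usable library, and the library depends partly on fragment length. Routine skin sampling favours yield and purity, but in mummified animals frozen muscle can provide more intact DNA. The likely reason is that sunlight and weather attack the surface, whereas the interior is shielded and decays slowly once dry. Quantifying an extract will not expose the difference, because short fragments contribute to concentration just as long ones do.

The team should excise deep muscle from the back, below and behind the dorsal fin, and store it bagged at −20 °C without ethanol. Each piece should be large enough for repeated extractions, as some will recover almost nothing. Backup skin is best kept in 96% ethanol.

In the laboratory, integrity is measured by electrophoresis, and integrity, amount and purity are each compared with the library's specification. A shallow sequencing run then establishes whether the DNA is mainly dolphin or microbial.

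The evidence for muscle is modest, varies among laboratories, and does not extend to sequencing success. Workers should compare both tissues from their own carcasses before committing a library.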